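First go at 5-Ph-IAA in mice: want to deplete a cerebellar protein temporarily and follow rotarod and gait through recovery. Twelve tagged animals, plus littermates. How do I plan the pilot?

Use this pilot to establish cerebellar depletion and recovery before committing animals to behaviour, because brain depletion can be weaker than in peripheral tissues. Confirm first that your mice carry OsTIR1(F74G), expressed in the relevant cells, and that both target alleles are tagged.

- Start with a single 5 mg/kg intraperitoneal dose, freshly prepared, under your approved protocol.
- Dose two mice and collect at 6 and 24 hours, with one vehicle mouse for comparison. Blot half the cerebellum and stain the other half, since lysates can hide cell-specific loss. Liver is a useful positive control if it expresses both components.
- If depletion is good, use three more at days 3, 7 and 14 to sketch recovery. If it is poor, use them to try 10 mg/kg or repeated daily dosing, then consider intracerebroventricular delivery.
- Keep six for a blinded crossover of drug and vehicle, with the washout set by protein recovery. Dose untagged littermates too, to catch drug effects.

Train for three days on an accelerating rotarod (4 to 40 rpm over five minutes, three trials daily). Compare baselines with littermates, since the tag alone may impair function. Test at peak depletion and through recovery, recording gait first, at comparable walking speeds.

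Monitor weight and provide floor-level food and gel. Six mice will reveal only large effects, so use their variability to size the main study.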